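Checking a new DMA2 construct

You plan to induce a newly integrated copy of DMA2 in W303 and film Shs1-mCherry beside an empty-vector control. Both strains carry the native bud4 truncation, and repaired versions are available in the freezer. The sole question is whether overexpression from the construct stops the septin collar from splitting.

1. Keep the strains you have. BUD4 status matters when judging whether TEM1-Q79L fully restores division, but you are scoring only splitting, which excess Dma2 blocks with either allele.
2. Induce both cultures for about 90 minutes, so that Dma2 can accumulate and the control receives the same treatment.
3. Image at 30 °C every 2 minutes for 2 hours, to catch collars as cells finish mitosis.
4. Count the collars that split. If they split in the control but stay intact with the construct, record that it blocks splitting.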